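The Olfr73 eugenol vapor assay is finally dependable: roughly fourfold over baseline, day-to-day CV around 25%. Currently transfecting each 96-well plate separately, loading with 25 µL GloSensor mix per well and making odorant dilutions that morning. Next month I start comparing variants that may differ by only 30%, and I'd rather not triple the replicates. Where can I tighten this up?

Your biggest gain will probably come from putting wild type on every plate and expressing each variant relative to it. Much of that 25% is likely shared across the plate and will cancel in the ratio. Use three or four wells per construct, scatter them to balance vapor gradients, and fill the outer wells with buffer.

Next, replace the separate transfections with one batch per construct. Make a common GloSensor and RTP1S DNA mix, split it to add each receptor, then transfect cells in suspension and distribute them across all that day's plates. Keep cell number and time to assay fixed, and work from one frozen bank. Prepare the plasmids side by side, since prep quality alone can mimic a 30% effect.

Thin layers can weaken vapor responses, so at 25 µL, a few missing microliters could pass for a weaker variant. Compare 25 and 50 µL on a wild-type plate, then keep the steadier volume throughout. Remove medium consistently, reverse pipette the loading mix, and load in a humidified box for a fixed two hours at reader temperature. Keep making dilutions that morning, but use single-use stock aliquots in glass and time the chamber equilibration. Compare near the wild-type EC50 and at a saturating dose, on separate plates, to catch changes in both sensitivity and maximum response.

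Divide each well by its own baseline and integrate over a fixed window. Check raw baselines too, because a variant with higher basal activity can look like a weaker responder. Analyze log ratios to wild type, counting each independent transfection day as one replicate.

Before next month, run two wild-type preps as mock variants on three days. If their ratio varies by 10 to 15%, four or five days should give you roughly 80% power for a single 30% comparison. If it stays near 25%, run a plate of only wild type to look for position effects, and try liquid dosing to see whether delivery is responsible. Failing that, screen at your current replication and save the extra runs for promising variants.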